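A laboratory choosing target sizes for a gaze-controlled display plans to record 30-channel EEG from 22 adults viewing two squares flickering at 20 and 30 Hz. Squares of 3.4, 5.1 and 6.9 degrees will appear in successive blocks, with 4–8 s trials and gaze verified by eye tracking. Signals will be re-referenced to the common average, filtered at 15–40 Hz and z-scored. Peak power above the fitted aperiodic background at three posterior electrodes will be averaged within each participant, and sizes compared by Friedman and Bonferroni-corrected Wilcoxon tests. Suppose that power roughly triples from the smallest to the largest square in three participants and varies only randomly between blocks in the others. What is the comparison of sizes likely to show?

Let's start with whether three strong responders could create an apparent group effect. If everyone begins at similar power, tripling in three of 22 lifts the mean by roughly 27%, so a plot of means could suggest that bigger is better. But we are testing ranks, which cap each person's influence.

Friedman ranks the three sizes within each participant, so tripling counts no more than a tiny, orderly increase. Our three responders put the largest square six rank points ahead of the smallest, while the other nineteen add noise with a standard deviation of about six. We expect a statistic of roughly 2.5, against a threshold near 6.

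Wilcoxon gives large differences more weight, so let's award our responders the top ranks of 20, 21 and 22. They contribute 63, and the others contribute about 95 positive rank points on average. That makes 158, against a null expectation of 126.5 and a corrected threshold of roughly 200. We would need considerable luck from the other nineteen, or several more true responders, to cross it.

So we should expect a non-significant Friedman test and no significant corrected pairwise differences, with only roughly a one-in-ten chance of Friedman reaching significance. The mean may slope upwards while the median changes little. We would report no consistent group-wide advantage of larger squares and show the individual curves, since size can still matter greatly for those three people.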